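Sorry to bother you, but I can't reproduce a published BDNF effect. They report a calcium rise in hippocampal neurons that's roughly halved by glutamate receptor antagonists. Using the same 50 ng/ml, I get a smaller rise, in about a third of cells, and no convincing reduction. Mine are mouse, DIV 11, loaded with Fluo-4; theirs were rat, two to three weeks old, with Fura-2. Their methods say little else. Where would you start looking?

I'd start with culture age. The antagonist-sensitive half probably reflects BDNF enhancing glutamatergic transmission, which is weaker at DIV 11, so you may be seeing only the direct TrkB response. Try 20 µM bicuculline on a spare coverslip: weak or absent synchronous bursts would support this. Then repeat at DIV 16–21, warm and without TTX.

Next I'd suspect BDNF loss, since it sticks to plastic. Use a fresh aliquot with 0.1% BSA, and check phospho-ERK at ten minutes.

Dye matters less, though Fluo-4 and Fura-2 amplitudes aren't comparable, and nonresponders can obscure a reduction. Score responder fraction and amplitude separately, testing antagonists on sister coverslips because responses desensitise. If you outlined only cell bodies, also measure neurites and the whole field, since dendritic NMDA receptor influx may barely register in the soma.

If older cultures still differ, ask the authors about density, bath magnesium, BDNF delivery and which regions they measured before trying rat.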